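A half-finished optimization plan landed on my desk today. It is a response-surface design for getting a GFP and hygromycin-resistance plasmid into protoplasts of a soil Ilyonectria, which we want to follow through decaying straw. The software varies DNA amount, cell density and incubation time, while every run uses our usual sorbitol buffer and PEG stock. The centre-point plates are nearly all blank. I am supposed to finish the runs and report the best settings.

I cannot fit a useful surface to zeros, and this design fixes the factor most likely to be causing them. Ilyonectria can barely transform in sorbitol yet work in mannitol, with a gap of tenfold or much more. PEG concentration can also shut the process down, so I must search those two together before tuning anything else.

My replacement design crosses mannitol, sorbitol and sucrose with 20%, 40% and 60% PEG4000, using three tubes per combination. All tubes share one protoplast preparation, DNA stock and plating medium. Mannitol with 40% is my leading candidate.

For each buffer, I bring 20 g sugar, 0.735 g CaCl₂·2H₂O and 5 mL of 1 M Tris-HCl (pH 8.0) to 100 mL. That buffer is also the solvent for its PEG series. Mannitol barely dissolves at this strength, so I warm it and look for crystals before use.

Next I treat 72-hour mycelium with driselase (20 mg/mL) plus lysing enzyme (10 mg/mL) in 0.7 M NaCl, allowing 2–3 hours at 30 °C. I resuspend the protoplasts in each buffer at 2 × 10⁷/mL and chill 200 µL with 10 µg DNA on ice for 30 minutes. Then I trickle in 1 mL of the corresponding PEG and wait 30 minutes more.

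Overnight recovery is at 20 °C in TB3 (per litre, 220 g mannitol and 3 g each of yeast extract and casein hydrolysate). I embed in TB3 agar containing 10 µg/mL hygromycin and subculture at 25 µg/mL. Six subcultures later, I compare PCR and fluorescence with the parent.

Transformant count must be the response. Regeneration would be cheaper to score, but it could steer me to sucrose, which can revive protoplasts well while hardly transforming them. Nobody knows why the sugars differ, and few isolates have been examined, so I will trust my own counts over my expectation.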